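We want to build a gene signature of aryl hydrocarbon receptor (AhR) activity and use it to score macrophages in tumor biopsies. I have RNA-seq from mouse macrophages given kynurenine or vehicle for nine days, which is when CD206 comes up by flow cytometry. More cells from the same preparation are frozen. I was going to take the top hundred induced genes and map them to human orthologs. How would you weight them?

Establish what induced those genes before weighting them. Nine days lets macrophages metabolize kynurenine to quinolinate, the likely cause of your CD206 rise. Your score could end up ranking biopsies by quinolinate response under an AhR label.

Thaw the cells and treat them with vehicle, kynurenine or the same concentration of quinolinate. Split each treatment between solvent and UPF648, which inhibits kynurenine 3-monooxygenase. Collect RNA and flow samples early and on day 9, and measure quinolinate by mass spectrometry to prove that the inhibitor worked.

Then sort the genes, comparing each treatment with its matching vehicle. Those that lose their kynurenine response under inhibition, yet still respond to quinolinate, belong in a separate quinolinate signature. They may reflect NMDA receptor signaling through Foxo1 and PPARγ, although that receptor assignment rests largely on drugs and needs a knockdown check.

Genes that still respond to kynurenine are your AhR candidates. Keep those whose induction disappears when AhR is removed. Confirm both sets in human macrophages, where timing may differ, and fit the weights afterward.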